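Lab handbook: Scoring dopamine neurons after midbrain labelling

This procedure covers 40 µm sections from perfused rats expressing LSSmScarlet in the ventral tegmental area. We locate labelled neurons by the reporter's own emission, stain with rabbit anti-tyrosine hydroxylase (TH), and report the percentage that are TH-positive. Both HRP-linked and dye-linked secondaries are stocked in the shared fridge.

LSSmScarlet can lose all its fluorescence during an ordinary peroxidase block, including the gentle version of 0.3% H₂O₂ for 15 minutes at room temperature. No safe dose is known, so these sections receive none.

1. Image two spare sections first, because missing cells are easy to overlook without a baseline. Keep one in buffer to reveal losses from handling and imaging.
2. Wash the other in PBS three times for 5 minutes. Do not add peroxide, even for the sturdier LSSmScarlet2 or LSSmScarlet3, which are also vulnerable.
3. Incubate for an hour in 5% normal serum with 0.3% Triton X-100 to permeabilise the tissue and limit nonspecific binding.
4. Apply anti-TH, wash, and add a far-red dye-linked secondary. This choice removes any need to suppress peroxidase.
5. Wash and reimage both sections using the original settings. Divide each cell's background-subtracted intensity by its starting value to obtain retention.
6. Stain the series only once you have confirmed that faint neurons remain, since losing them skews the percentage towards strongly expressing cells.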